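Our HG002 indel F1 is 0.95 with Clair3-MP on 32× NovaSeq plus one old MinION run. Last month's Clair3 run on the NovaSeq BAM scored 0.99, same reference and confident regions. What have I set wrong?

Possibly nothing. My best bet is that the old MinION run is hurting the calls. It is probably shallow R9.4.1 data with systematic homopolymer errors, and 32× NovaSeq leaves little room for indel improvement. Conflicting Nanopore alleles can blur clean Illumina evidence and multiply the errors, even when the model was trained on your mix of depths. This may not hold for every dataset, so confirm it with the test below, after checking for two setup problems.

The first is a model mismatch. Find the pore and basecaller version in the run report or FASTQ headers and compare them with the model's training data. The original Clair3-MP models used R9.4.1 reads from Guppy 5, so earlier basecalls are noisier than they expect. If you have the raw signal, rebasecall with an R9.4.1 super-accuracy model, which needs Guppy or an older Dorado release, and realign with minimap2 -ax map-ont.

The second is crossed inputs. Check in the log that each BAM has the right platform label, ont or ilmn, and that you loaded the ONT plus Illumina model. Make sure you scored the intended output VCF with the same PASS filtering as last month.

The quickest way to separate these is to rerun chr20 with the same command, substituting public Guppy 5 super-accuracy HG002 reads, once at about 30× and once downsampled to your MinION depth as measured by mosdepth. Compare against your current and Illumina-only chr20 scores. If the downsampled reads clearly beat yours, read quality is contributing. If only 30× helps, it is depth. If neither does, suspect the command or model. Even at 30× with correct settings, indels will probably still trail Illumina alone. Running hap.py with the GIAB stratifications also helps, since errors concentrated in homopolymers and short tandem repeats point to the Nanopore reads.

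Keep the Illumina-only Clair3 indels, since a fix is unlikely to take you past 0.99. The MinION reads can still be useful for phasing with WhatsHap and possibly for SNPs where short reads map poorly, but score those separately before trusting them at low depth.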